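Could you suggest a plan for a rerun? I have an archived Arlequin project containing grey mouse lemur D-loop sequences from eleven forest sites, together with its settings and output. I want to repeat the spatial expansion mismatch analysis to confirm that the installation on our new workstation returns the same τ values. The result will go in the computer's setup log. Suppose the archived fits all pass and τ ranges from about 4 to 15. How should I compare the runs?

Your result is going into a setup log, so what matters is whether the same input gives the same numbers. Compare the τ values directly.

A spread like that would need attention if you were dating an expansion. In strongly structured grey mouse lemur populations with two nonzero mismatch peaks, the model passes while reproducing only one, and τ follows whichever dominates at each site. Historical interpretation then calls for overlaid curves and, if a recurring peak is missed, simulations. Numerical agreement needs neither, because a correct installation should reproduce the estimates whatever history lies behind them.

Copy the archived project and settings unchanged, record both software versions, and run the analysis. List old and new τ side by side for all eleven sites, at the precision printed. Bootstrap intervals and fit-test P values involve random draws and can vary a little between runs, so base the comparison on the point estimates. If any differ, check the input, settings and version. If they agree, log the installation as verified.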